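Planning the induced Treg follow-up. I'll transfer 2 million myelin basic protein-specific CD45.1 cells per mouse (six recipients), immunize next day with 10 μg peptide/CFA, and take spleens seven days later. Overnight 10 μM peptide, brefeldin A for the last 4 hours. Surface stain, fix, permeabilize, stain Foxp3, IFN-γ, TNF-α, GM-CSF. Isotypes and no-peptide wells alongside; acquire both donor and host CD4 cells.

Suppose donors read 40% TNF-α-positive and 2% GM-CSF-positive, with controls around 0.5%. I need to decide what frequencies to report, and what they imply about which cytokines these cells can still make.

Your stain reports cytokine retained inside each cell during the four hours of brefeldin A. Gating on CD45.1 and CD4 separates donor signal from that of host cells, and the no-peptide wells show how much depends on restimulation. If donors made no GM-CSF at all, you would expect about 0.5%, so 2% suggests a small responding population.

Could a failed GM-CSF stain be hiding a large one? It would have to miss roughly 95% of producers to conceal a response as common as TNF-α. GM-CSF is routinely detected after fixation and permeabilization, and 40% TNF-α in the same cells shows that peptide presentation, secretion block and permeabilization worked. That doesn't validate the GM-CSF antibody itself, but a dead reagent would not give a peptide-dependent rise. Your host CD4 cells offer a further check in the same tube: a distinct GM-CSF-positive population would confirm the stain, although few host cells may recognize the peptide. I would only pursue staining failure if both populations showed nothing but a dim shoulder.

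The collection window could also miss cytokine released only early in the night. However, antigen remains present and GM-CSF production by responding T cells is generally sustained, while the often earlier TNF-α response is still readily visible. Timing is unlikely to explain a twentyfold gap.

I would report 40% TNF-α-positive and 2% GM-CSF-positive among donor CD4 cells, alongside the 0.5% background, or about 39.5% and 1.5% after subtracting each mouse's no-peptide value. Many recovered donor cells can still make TNF-α on meeting their antigen, whereas very few make GM-CSF under the same conditions. Describe GM-CSF as low rather than absent, and show both cytokines against Foxp3 so that readers can see whether the producers retained it. Saying that GM-CSF production was lost after transfer would also require the corresponding pre-transfer value.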